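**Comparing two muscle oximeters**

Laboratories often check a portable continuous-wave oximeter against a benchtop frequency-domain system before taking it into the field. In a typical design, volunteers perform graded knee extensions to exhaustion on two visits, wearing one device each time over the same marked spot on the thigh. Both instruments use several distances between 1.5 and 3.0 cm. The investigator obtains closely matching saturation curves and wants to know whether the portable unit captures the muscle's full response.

Two instruments can agree because they share an error. Both use changes in the light signal with distance, which suppress thin absorbers such as pigment. Both also sample subcutaneous fat, whose saturation changes less than that of working muscle. A few millimetres can blunt the response on either device, at shorter and longer separations alike.

The informative comparison is between people. Measure adipose thickness at the marked spot in all volunteers, including the leanest. For each device and distance pair, calculate the fall from light work to exhaustion and fit fall = a + b × thickness. Report b with its confidence interval. A negative value supports dilution, although sex and fitness must be considered. A value near zero is inconclusive if the volunteers are few or similarly built.

Where total hemoglobin (HbT) is available by pair, also calculate 100 × (HbT_long − HbT_short)/HbT_short. A positive result suggests hemoglobin-rich muscle beneath fat.

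Describe thickness-dependent falls as probably attenuated. These checks are correlational, and without a muscle-only reference they cannot establish how much of the response is missing.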